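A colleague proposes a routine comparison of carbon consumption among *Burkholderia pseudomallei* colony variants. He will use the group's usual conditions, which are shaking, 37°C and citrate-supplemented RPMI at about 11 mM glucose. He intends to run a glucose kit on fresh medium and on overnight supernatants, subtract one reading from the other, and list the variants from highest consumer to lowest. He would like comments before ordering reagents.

The kit will tell him how much glucose is left, but the subtraction will exaggerate consumption. Under these conditions the organism converts a large part of the sugar to gluconate, which lingers in the medium and peaks at roughly 30–90% of the glucose provided. Because the amount varies by variant, two cultures with the same kit reading may have consumed very different quantities of carbon. A genome with no annotated glucose dehydrogenase offers no reassurance, as K96243 lacks the annotation and still does this.

I recommend five changes, of which the first two matter most.

1. Measure gluconate as well as glucose for every variant. Proton NMR supplies both in one spectrum.
2. Convert both to molar units and add them. Net consumption is the fresh-medium total minus the supernatant total. If, for illustration, 11 mM glucose became 1 mM glucose and 7 mM gluconate, consumption would be 3 mM, although the kit would imply 10 mM.
3. Replace the overnight sample with a series, such as 0, 5, 10, 16, 30, 45 and 60 hours. Starvation-induced variants still have anywhere from about 30% to almost all of the combined pool at 16 hours. If his panel includes K96243 recovered from mouse lungs or macrophages, the late samples are essential, since their gluconate usually peaks near 30 hours and the pool falls mostly over the following 30.
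4. Describe the eventual decline in gluconate as net removal. Formation and uptake can overlap, so the turning point cannot date the start of uptake.
5. Record biomass and confirm that it is reasonable for all the carbon removed, counting citrate and amino acids too.

A glucose reading taken after all the gluconate has gone will give the correct cumulative amount, but he cannot assume an overnight culture has reached that point. He should add the gluconate measurement and rank the variants by the decline in the combined pool.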